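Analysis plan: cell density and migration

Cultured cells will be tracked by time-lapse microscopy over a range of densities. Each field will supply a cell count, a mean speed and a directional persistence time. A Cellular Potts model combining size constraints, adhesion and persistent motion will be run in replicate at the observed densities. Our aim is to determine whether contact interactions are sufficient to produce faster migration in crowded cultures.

Before interpreting simulated speeds, we will verify that cells remain whole. Propelled Potts cells can fragment and cross their neighbours, creating a false speed-up that every replicate shares. We will inspect individually coloured cells, count connected components per cell with periodic boundaries accounted for, and report fragmentation at each density. The entire series will then be repeated with only a connectivity constraint added, and isolated cells checked for realistic motility. Rising speed without rising persistence will heighten suspicion. Any increase that is lost when fragmentation is prevented will be classed as artefactual.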